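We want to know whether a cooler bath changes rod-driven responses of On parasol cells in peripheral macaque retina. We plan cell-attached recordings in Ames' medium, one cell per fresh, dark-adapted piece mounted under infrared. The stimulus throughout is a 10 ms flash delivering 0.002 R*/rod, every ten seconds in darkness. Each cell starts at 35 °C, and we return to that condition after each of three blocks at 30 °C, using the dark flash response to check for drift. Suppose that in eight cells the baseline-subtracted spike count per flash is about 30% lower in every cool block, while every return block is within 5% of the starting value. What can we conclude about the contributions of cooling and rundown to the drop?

Start with what the retina is being asked to endure. A flash of 0.002 R*/rod activates rhodopsin in about one rod in five hundred, and ten seconds is ample for recovery at either temperature. Isolated retina regenerates little pigment, but this stimulus consumes almost none. Each piece is also fresh, so no cell inherits an earlier recording's light exposure.

Now consider what a return to baseline can tell us. It is a fair test of rundown provided the check response is sensitive to the same deterioration as the response under study. A bright, saturating flash could stay constant while rod sensitivity slipped away. Your check, however, is the very same dim flash, driving the same pathway in the same cell. A lasting loss large enough to remove 30% of the cool response should also show on rewarming.

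It does not, since every return is within 5% of the start. For rundown to produce this pattern, it would have to appear and reverse three times, in step with the bath, in eight separate pieces. A slow gain in sensitivity might conceal a slow loss, but that cancellation would not create the alternation either.

Could something accompanying cooling mislead us? Bicarbonate-buffered Ames' medium shifts slightly in pH with temperature, but with steady gassing the change over five degrees should be small, and it is part of cooling this bath. Cell-attached recording avoids washing out the cell, and baseline subtraction accounts for a simple shift in maintained firing. Cooling should also slow the response, so a tight counting window could miss late spikes. That would affect how you describe the temperature effect, without making it rundown.

I would conclude with high confidence that cooling to 30 °C reversibly lowers the measured flash response by about 30%, and that lasting rundown contributes little, roughly 5% of the starting response at most. Confirm in the existing records that your window covers the whole cool response, then report it that way. The result applies to this flash strength and leaves open where in the circuit temperature acts.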